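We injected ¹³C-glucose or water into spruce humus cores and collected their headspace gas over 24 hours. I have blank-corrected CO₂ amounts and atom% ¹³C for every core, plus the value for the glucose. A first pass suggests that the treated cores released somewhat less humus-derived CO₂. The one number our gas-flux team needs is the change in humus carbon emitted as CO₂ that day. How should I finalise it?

Partition each treated core's gas, using A for atom% ¹³C: humus CO₂ = total CO₂ × (A_glucose − A_amended)/(A_glucose − A_control). Then subtract the water controls' CO₂ and give the mean difference with its uncertainty across replicates.

A parallel ¹⁵N assay matters when such a difference is used to infer decomposition, because microbes can respire sugar while breaking down humus for nitrogen. Your team wants the emission itself, which you have measured. If the decrease holds, report that glucose reduced humus-derived CO₂ release over those 24 hours.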